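Does a fly larva need its salivary glands? Switch on a cell-death gene with certain supposedly gland-specific drivers, and every larva dies. Yet glandless larvae can survive on soft food, so those drivers probably act in vital tissues too.

Likewise, the mouse reporter G42 lights up fast-firing inhibitory neurons in neocortex, but in piriform cortex, an olfactory area, it labels slower cells with broader spikes. In each case, a label's accepted meaning is a poor guide to what it actually selects.

**Exercise.**

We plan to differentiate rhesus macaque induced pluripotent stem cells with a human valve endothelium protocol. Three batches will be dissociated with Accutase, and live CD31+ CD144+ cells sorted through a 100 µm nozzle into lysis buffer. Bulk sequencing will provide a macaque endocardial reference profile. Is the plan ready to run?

**Solution.** Identity rests on a borrowed marker rule, which admits any cell that satisfies it. The gate corresponds to the fly driver or mouse reporter, and vascular endothelium to their unintended targets. It passes this gate in human cultures and may here, putting vessel genes into the reference.

Run a pilot first. The human solution is to collect live CD144+ LEPR+ CLDN5− cells and exclude the CLDN5+ vascular cells. NPR3 cannot replace LEPR, because it marks chamber endocardium but misses valve endothelium. Confirm that the antibodies bind unfixed macaque cells, including a vascular positive control for CLDN5. Proceed if qPCR shows more ART4 and less A2M in the collected fraction than in the excluded one.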